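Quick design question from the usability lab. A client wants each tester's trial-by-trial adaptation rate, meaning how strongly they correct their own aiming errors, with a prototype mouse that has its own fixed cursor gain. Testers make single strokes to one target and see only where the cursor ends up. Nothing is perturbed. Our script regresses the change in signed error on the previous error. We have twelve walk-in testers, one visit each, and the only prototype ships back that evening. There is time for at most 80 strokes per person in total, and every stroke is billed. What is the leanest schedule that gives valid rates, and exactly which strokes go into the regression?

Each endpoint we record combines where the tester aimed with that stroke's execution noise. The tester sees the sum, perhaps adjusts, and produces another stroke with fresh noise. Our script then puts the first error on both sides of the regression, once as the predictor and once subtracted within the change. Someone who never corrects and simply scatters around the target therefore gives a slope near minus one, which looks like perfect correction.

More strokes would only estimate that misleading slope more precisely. So far we have assumed a tester whose aim is already steady. For that person, the slope is usable as an index read against the chance value, though not as a literal fraction corrected. But are walk-in testers steady when they first handle this mouse? They must learn its gain, and their early misses will be large and mostly on one side. Regression gives such points great influence, so including them mixes initial learning with the ongoing self-correction our client wants. Perturbing the display would substitute yet another quantity.

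A fixed short warm-up cannot guarantee that learning has ended. The allowance needed is an empirical matter, with roughly seventy strokes usually leaving a usable settled stretch. Each error trace will show whether it did.

Run 70 unperturbed strokes each. Calculate robust mean error for the last ten, then eleven, and so on, and fit the regression only in the window with the narrowest 95% confidence interval. Unfinished learning remains a risk, so inspect that window for drift. Show the shuffled-error baseline alongside each rate.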